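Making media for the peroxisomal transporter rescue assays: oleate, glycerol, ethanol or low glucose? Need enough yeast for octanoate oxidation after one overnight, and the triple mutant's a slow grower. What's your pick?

I'd pick 2% ethanol. Growth on it doesn't need beta-oxidation, so the mutant is at less of a disadvantage, and it relieves glucose repression of the enzymes you're assaying, normally giving enough activity for octanoate. Oleate induces them more strongly but barely feeds an oxidation mutant, glycerol is often slow, and low glucose runs out at different times in different strains.

1. Make 0.67% yeast nitrogen base with the appropriate dropout mix, adding ethanol after cooling. Including 0.1% yeast extract helps slow growers, at a small cost in plasmid selection.
2. Preculture for 24 hours in selective 0.3% glucose, starting the triple mutant early so you have plenty of inoculum.
3. Inoculate at an OD600 of about 0.2, or 0.3 to 0.4 for the mutant, and shake for 16 to 18 hours at 30°C in flasks one-fifth full. Budget for only two doublings, and scale up from 50 mL if needed.
4. Wash, assay equal cell amounts, and take two time points to check linearity.

On the first run, check that wild-type and empty-vector controls separate, and use more cells if counts are low. For Ant1, Pxa1/Pxa2 or ABCD1, you can fall back on adding 0.1% oleate and 0.2% Tween 80 for every strain being compared. Leave both out if you're testing ABCD2 or ABCD3. The supplements yield oleoyl-CoA, which appears to compete with ATP at these transporters and can hide rescue even when your controls work.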